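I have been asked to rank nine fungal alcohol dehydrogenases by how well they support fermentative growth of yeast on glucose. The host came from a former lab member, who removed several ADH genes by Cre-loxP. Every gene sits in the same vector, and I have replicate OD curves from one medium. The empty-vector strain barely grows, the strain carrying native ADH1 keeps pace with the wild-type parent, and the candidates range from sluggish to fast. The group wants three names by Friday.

Can I take these growth rates as a reading of the enzymes? That fails when a much-edited host has picked up some other defect that limits growth. Every adequate gene then stops at the same low rate, the native one included, and weak enzymes pass for good ones. Repeated Cre-loxP recycling can cause such damage, and the remedy would be to remake the deletions in a healthy parent.

Here, though, ADH1 brings the host up to the pace of its wild-type parent in the assay medium. Recovery, µ(native rescue)/µ(wild type), is about one, so the background is not holding growth down. The candidates also separate well. I will use the host as it is.

I will fit ln(OD) against time over each culture's exponential phase, average the slopes for each gene, and sort them, showing the replicate scatter. Differences within that scatter count as ties. The top three go to the group on Friday, with a note to measure ethanol and by-products before settling on one.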